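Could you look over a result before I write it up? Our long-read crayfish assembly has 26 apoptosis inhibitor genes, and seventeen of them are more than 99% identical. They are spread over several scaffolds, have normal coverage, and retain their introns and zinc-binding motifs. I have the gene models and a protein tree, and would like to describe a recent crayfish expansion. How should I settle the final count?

First find out what is repeated around those seventeen. A large integrated DNA virus can carry one such gene, introns and motifs intact, into every insertion, with normal coverage. Align their flanks and extend a consensus to both ends, allowing hundreds of kilobases. Run profile searches for viral polymerase, capsid and envelope genes. Then map it back and divide total nonoverlapping matched length by consensus length. About seventeen viral copies could explain your whole expansion. Check each gene's location, report those inside the virus separately, and assess only the remainder as possible crayfish paralogs.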